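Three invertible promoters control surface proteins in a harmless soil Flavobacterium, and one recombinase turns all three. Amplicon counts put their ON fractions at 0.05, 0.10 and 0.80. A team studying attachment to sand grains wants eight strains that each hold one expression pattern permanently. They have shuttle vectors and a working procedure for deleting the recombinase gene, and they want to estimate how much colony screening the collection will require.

Return the recombinase to one markerless deletant on a replicating plasmid, then cure that plasmid before screening. The reason follows from how clones acquire their patterns.

A clone keeps the orientations present when its recombinase disappears. For independent switches, a pattern's probability p is the product of its three orientation frequencies. Direct deletion thus yields ON/ON/OFF at 0.05 × 0.10 × 0.20 = 0.001.

The chance of missing it in n independent clones is (1 − p)^n. For 95% recovery, n = ln(0.05)/ln(1 − p), or about 3,000.

Raising p shrinks the task, and plasmid-supplied recombinase can do so by relieving the orientation bias. Perfect balance would give p = 1/8 and n = 23 for a given pattern. Treat that as an ideal, since the evidence is limited to one Bacteroides system.

Accordingly, hold selection until PCR shows ample amounts of all six orientations. Withdraw antibiotic from several cultures, type sensitive colonies, and recalculate n from their frequencies. Accept isolates only when plasmid and gene are undetectable and their patterns persist through passage.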